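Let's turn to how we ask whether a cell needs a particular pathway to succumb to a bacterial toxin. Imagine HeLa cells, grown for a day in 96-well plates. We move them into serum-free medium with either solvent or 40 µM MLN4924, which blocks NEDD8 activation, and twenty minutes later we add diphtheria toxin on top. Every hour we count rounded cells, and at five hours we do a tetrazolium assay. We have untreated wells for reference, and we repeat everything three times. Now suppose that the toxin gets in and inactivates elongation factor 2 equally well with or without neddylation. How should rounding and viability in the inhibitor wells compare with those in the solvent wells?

Rounding and reduced tetrazolium conversion both follow the arrest of translation when elongation factor 2 is inactivated. MLN4924 stops neddylation within minutes, so we might ask whether it could move these readouts itself. However, its major damage comes through accumulating cullin ligase substrates, DNA re-replication and apoptosis, which generally take a day or so to develop. Even at this high dose, we expect little rounding or death from five hours of drug alone.

We should therefore see cells round up at about the same rate with inhibitor or solvent, and find similar viability at five hours relative to untreated wells. Blocking neddylation will give no protection.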